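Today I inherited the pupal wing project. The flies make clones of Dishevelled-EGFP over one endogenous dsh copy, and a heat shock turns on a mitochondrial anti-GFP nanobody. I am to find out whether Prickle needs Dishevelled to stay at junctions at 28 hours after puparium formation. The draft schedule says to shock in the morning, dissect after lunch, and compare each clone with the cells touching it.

The lunch break worries me most. Prickle can flood the cytoplasm and be back on membranes in about an hour, although I need to time that for this tool. I will raise the flies at 18°C, adjust staging accordingly, shock at 38°C for 90 minutes, and fix at once and then hourly. Going past two hours kills pupae.

I am tempted to expect protection from the endogenous copy, especially as Prickle stays largely junctional even in nulls. But trapping the tagged pool can act dominantly, perhaps by tearing apart mixed complexes. I need a parallel cross without endogenous Dishevelled, plus a Dishevelled stain, because a western cannot tell me where it sits.

Nor can the touching cells be my control. Release can travel distally, so that comparison could cancel a real effect. I will move one small circle through successive cells, avoiding membranes, plot proximal and distal intensities per wing, and find where they settle.

I will also prepare heat-only, no-target and unshocked pupae, check total Prickle, E-cadherin and actin, and order the protease stocks for confirmation.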